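A bottle of culture medium supplemented with millimolar keto isoleucine can lose much of its riboflavin before it meets a cell. The additive apparently hastens the vitamin's breakdown, by an unknown mechanism. Anyone who assumes that the original amount is still there will credit the cells with consuming it.

Ingredients left together can go on reacting, and what happens in the container is then easily attributed to biology.

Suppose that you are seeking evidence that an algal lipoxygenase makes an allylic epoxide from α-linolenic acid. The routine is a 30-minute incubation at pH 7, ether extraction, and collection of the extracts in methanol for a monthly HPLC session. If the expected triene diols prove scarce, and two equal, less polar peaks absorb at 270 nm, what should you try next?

These extracts also spend weeks with a possible reactant. Any surviving epoxide is at risk, as the vitamin is, and methanol is the seemingly harmless addition. Epoxide that reacts with solvent never becomes diol, so a productive enzyme could look feeble. Fortunately, the solvent adducts retain the triene absorption, so they are readily found and counted.

Although leukotriene A4 lasts only seconds in buffer, some 15,16-epoxytriene from α-linolenic acid apparently outlasts both such an incubation and extraction. Methanol slowly opens it to two 9-methoxy-16-hydroxy diastereomers in equal amounts. For an algal enzyme this is a suspicion, to be tested as follows.

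1. Prepare a new extract with minimal acid, remove water and evaporate without heating.
2. Analyse part immediately. Divide the rest between methanol and dry acetonitrile, keeping the latter at −80°C under argon.
3. Rerun both after a month. Surviving epoxide should give a growing pair only in methanol. Compare the acetonitrile portion with the fresh run, since its stability is unproven.
4. Confirm the adducts by GC/MS, report them as artifacts and add them to the hydrolysis diols.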